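Counting malaria cysts in mosquito guts is meant to estimate how many insects will become infectious. In hot conditions it gives far too high a figure. Many infections never arrive in the salivary glands, possibly because the cysts are cleared or fail to burst.

Total bacterial load is likewise a poor guide to whether antibiotic-treated mice have acquired a donor's gut community. It recovers before a tube-fed community is complete, and even when none is given. Each method mistakes a milestone for the destination.

**Worked case**

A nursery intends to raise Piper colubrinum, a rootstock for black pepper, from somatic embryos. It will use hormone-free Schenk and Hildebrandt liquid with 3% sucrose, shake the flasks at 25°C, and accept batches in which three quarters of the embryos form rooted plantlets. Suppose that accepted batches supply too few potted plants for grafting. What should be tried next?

Acceptance here rests on a milestone too, and whatever goes wrong beyond it cannot lower the score. Root emergence is equivalent to the cyst or the restored load, and establishment to infectiousness or a complete community. The nursery may therefore be crediting a medium that makes unfit plants. Waiting helps the mice, but there is no assurance that it repairs a poor root.

Black pepper itself supplies a suspect. Its conversion sugar largely determines survival, although the mechanism is unproven. Sucrose at 3% yields weak taproots and about half the plantlets die despite further rooting on charcoal. Glucose at 3% yields thick taproots, and nearly all survive direct potting.

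The rootstock may respond differently, so the nursery should compare the sugars at 30 g/L, in at least three conversion flasks each. It should grade taproots and glassiness, harden both groups under bags for 15 days, and adopt whichever gives more established plants per embryo.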